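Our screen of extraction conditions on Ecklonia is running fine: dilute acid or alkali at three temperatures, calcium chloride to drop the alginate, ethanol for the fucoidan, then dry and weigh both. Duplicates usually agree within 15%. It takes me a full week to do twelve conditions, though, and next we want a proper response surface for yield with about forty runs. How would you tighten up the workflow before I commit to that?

First check what your calcium pellet is. Very dilute acid or alkali can release fucoidan but little alginate, so the pellet may be mostly other material and overstate yield severalfold, even when duplicates agree. Alginate can also escape into the ethanol fraction. Ecklonia may behave differently from other kelps, so hydrolyse both washed precipitates from your mildest and harshest conditions alongside a known alginate. Measure mannuronic acid, guluronic acid and fucose by HPAEC, plus ash. If alginate is scarce, try an acid wash followed by carbonate extraction.

Then scale down, run in parallel and replace most weighing with assays. Crude weight also counts salt, laminarin and phenolics, so your surface could peak at the dirtiest extract.

Mill and mix one lot to below 0.5 mm, then extract 0.5 g in 15 mL in capped tubes, using shaking baths and one centrifuge routine. Neutralise before adding calcium, and keep final calcium and ethanol concentrations fixed. Precipitate a 1 mL aliquot, redissolve both washed fractions (the calcium pellet in EDTA or citrate) and assay each for fucose by cysteine-sulfuric acid and for uronic acids. Check these against HPAEC, as fucoidan carries uronic acid too. Include extract blanks, since Ecklonia is rich in phenolics. If you need weights, dry everything together in preweighed tubes.

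Try six replicates of one condition first, aiming for a CV near 5%, because your present scatter could hide modest curvature.

Use the assayed screen to choose acid or alkali, as one quadratic is unlikely to fit both. A central composite design in pH, temperature, time and liquid ratio takes 30 runs, including six centre points, while three factors need only about 17 with Box-Behnken. Randomise within daily blocks, each containing centre points.

Spend the spare runs confirming the optimum at full scale, checking weight, sugars, sulfate and viscosity, since the highest yield often comes with some degradation.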